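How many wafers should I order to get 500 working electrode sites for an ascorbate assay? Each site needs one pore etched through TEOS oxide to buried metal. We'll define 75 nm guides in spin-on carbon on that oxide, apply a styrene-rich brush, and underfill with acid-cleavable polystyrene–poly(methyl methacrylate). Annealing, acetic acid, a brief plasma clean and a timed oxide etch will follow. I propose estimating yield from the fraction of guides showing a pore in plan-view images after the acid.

That fraction counts openings at the surface. With these guides and this polymer, a plug tens of nanometers thick sits unseen below the opening, so a timed etch can stop short of the metal even where the image looks perfect.

Run a pilot chip first. Section several holes for transmission electron microscopy and measure the polymer above the oxide. Set a directional oxygen etch to that thickness divided by the in-hole rate, adding overetch and verifying that adequate mask remains. Complete the oxide transfer, count electrically working sites, and base your order on that yield.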